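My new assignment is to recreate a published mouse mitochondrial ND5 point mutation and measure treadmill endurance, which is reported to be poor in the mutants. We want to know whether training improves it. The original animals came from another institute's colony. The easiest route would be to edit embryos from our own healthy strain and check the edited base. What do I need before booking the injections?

A hasty result could say that this mutation leaves endurance intact, when I had really tested it in a different mitochondrial genome. In flies, CoI T300I is lethal at 29 °C with leucine at CoIII 109 and harmless with proline. That might reflect lipid binding or how the enzyme assembles, but I would choose my donor the same way under either account. I can't assume that this mouse allele has such a partner, or that it lacks one.

Our strain's good health is no help, since a variant can be silent until the mutation arrives. Backcrossing to males from the original colony would not bring in their mtDNA either.

So I need the whole mtDNA coding sequence of both our egg donors and the original mutant. If they differ, I will first request females from the original maternal line, or the nearest match. Failing a confirmed match, I will run a small treadmill pilot with controls of the same nuclear background, alongside original mutants if available. I will book the training cohort only after poor endurance shows up.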